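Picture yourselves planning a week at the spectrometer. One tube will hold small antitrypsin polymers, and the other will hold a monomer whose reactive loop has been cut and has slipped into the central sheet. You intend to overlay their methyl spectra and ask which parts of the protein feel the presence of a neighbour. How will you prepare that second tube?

Many of you would reach for Glu-C, because it cuts and gets away. But it cuts at P5–P4, and you will see shifts around the base of sheet A. You may call them an interface, when you put them there yourselves by choosing that bond. Chymotrypsin cuts at P1–P1′. Its product is a near-perfect match for small heat-induced polymers, and a closer one for the few resolved peaks of small liver polymers. Yes, some protein ends up stuck in covalent complex. Use chymotrypsin anyway, remove the complex by anion exchange, and record both tubes under the same conditions.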